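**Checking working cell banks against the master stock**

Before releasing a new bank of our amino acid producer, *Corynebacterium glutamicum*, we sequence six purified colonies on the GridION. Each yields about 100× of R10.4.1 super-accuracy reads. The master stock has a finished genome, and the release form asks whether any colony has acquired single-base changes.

1. Map reads and run both Clair3 and BCFtools, because Clair3's `--haploid_precise` can silently reject real changes as heterozygous.
2. Filter separately and merge positions, since Clair3's list omits changes rejected in every carrier.
3. Recount these in every colony, because absence may be a missed call. Without a clear majority on both strands, record N.
4. Never accept heterozygous calls indiscriminately, as most are false.
5. Keep uniquely mapped, normal-depth repeats, which long reads resolve.
6. Validate against Illumina and check borderline results with polished assemblies, because evidence from other species may not transfer.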